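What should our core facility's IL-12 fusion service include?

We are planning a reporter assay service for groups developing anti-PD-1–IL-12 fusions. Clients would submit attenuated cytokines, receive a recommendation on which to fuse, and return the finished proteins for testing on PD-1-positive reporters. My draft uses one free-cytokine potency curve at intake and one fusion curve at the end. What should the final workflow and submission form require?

Add cell binding at intake and a paired control at the end. Potency alone can recommend a dud: on PD-1-positive reporters, anti-PD-1 barely helps a weakened p35 mutant that still binds cells, but greatly strengthens a p40 mutant that binds them poorly. Make that p40 design your default recommendation.

For unfamiliar mutants, run flow cytometry against wild type on cells with the complete receptor, without the targeting antibody. Suggest trying poor binders that still signal first, as a provisional ranking. Require a matched irrelevant-antibody fusion with every finished protein, titrate both into the signaling range, and report the potency difference.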